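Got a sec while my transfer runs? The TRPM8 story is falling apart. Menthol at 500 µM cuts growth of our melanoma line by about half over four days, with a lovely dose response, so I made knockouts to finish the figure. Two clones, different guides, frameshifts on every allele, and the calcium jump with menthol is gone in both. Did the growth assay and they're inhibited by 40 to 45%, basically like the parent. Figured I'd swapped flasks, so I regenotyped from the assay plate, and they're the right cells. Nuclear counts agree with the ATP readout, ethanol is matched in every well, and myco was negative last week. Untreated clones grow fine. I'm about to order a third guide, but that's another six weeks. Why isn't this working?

Your knockouts probably worked, and they're telling you that menthol inhibits growth mostly without TRPM8. Two independent clones have lost the calcium response and kept the phenotype, so I wouldn't order the third guide. At 500 µM, menthol affects other channels, membranes and mitochondria, and those effects can give a lovely dose response too.

You can settle this in a week or two:

1. Run parent and both clones side by side from about 10 µM to 2 mM, with a calcium dose response in the parent. TRPM8 activation is usually half maximal at tens of micromolar to around 100 µM, though it takes more at 37°C, so match temperatures. Overlapping growth curves mean TRPM8 is dispensable, while a reproducible rightward shift in both clones suggests a partial contribution.

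2. Try WS-12, a more potent and selective agonist, at about 1 to 10 µM, confirming that it raises calcium in the parent. If growth is untouched, activating the channel isn't enough. If only the parent slows, you have a real TRPM8 effect that menthol was obscuring, which you can confirm by re-expression.

3. Add EdU, a death marker and a washout arm to separate reversible arrest from toxicity. That will help you decide whether the menthol effect deserves chasing.

Menthol is volatile and can reach neighbouring wells, so put vehicle controls on a separate plate as well, and refresh the drug on a fixed schedule. I wouldn't lean on antagonists, since several affect growth themselves and your knockouts are the stronger test.

If the curves overlap and WS-12 does nothing, the figure becomes "menthol inhibits melanoma cell growth independently of TRPM8", and you already have its key controls.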